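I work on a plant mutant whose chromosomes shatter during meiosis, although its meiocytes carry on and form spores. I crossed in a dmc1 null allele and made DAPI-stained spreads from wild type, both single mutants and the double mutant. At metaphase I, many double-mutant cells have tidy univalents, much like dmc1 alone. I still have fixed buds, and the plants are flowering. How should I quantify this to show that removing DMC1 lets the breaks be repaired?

Base that claim on anaphase II to early telophase II. A univalent can look whole while carrying breaks, probably because cohesion holds the pieces against the sister chromatid. That explanation has not been tested directly, so measure the difference between divisions yourself.

1. Spread more buds until you have about 50 cells at those stages per genotype, from several plants. Tally metaphase II separately, since sisters are still joined.
2. Count fragments and bridges in each cell, so that you can detect partial improvement.
3. Score metaphase I and anaphase I separately. Uneven distribution of whole chromosomes is not breakage.
4. Divide fragmented cells by cells scored for each plant and stage. Compare the double mutant with both singles, using plants as replicates.
5. Count seeds per fruit. Full rescue should approach the low yield of dmc1.

Claim restored repair only if fragmentation stays near the dmc1 level after sisters part, and you have evidence that breaks form. If nearly all late cells are fragmented, describe a milder phenotype with repair still defective.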